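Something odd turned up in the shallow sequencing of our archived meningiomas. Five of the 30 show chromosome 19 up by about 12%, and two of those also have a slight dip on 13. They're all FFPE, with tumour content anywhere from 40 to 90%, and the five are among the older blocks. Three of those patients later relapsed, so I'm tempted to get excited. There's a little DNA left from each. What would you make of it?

I'd suspect a GC artefact. Chromosome 19 is the most GC-rich chromosome and 13 is among the poorest, so one rising as the other falls, in older FFPE blocks, fits degradation and library bias well. Older cases have also had longer to relapse, which could explain that association.

Before using any DNA, plot bin depth against GC for each sample, and see whether 17 and 22 drift up while 4 drifts down. Rerun with GC and mappability correction, using QDNAseq or ichorCNA with 500 kb to 1 Mb bins, ideally against similarly aged FFPE normals. Check whether the five shared a library batch too.

A real clonal single-copy gain would raise depth by 20 to 45% at your purities. A steady 12% regardless of tumour content argues against that, although a subclonal gain remains possible.

If the signal survives, test it by FISH on fresh sections, or spend the remaining DNA on an FFPE-compatible SNP assay to look for allelic imbalance. Repeating the same library prep would probably repeat the bias. For relapse, look at 1p loss and CDKN2A/B homozygous deletion across all 30, allowing for grade, extent of resection and follow-up time.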